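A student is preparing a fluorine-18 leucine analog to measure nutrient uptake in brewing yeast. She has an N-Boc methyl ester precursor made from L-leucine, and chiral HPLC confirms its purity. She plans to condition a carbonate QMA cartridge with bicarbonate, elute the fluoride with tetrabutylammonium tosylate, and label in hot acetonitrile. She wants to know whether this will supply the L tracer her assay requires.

**What product should she expect?** It will probably be nearly racemic, because base removes the alpha proton. Tosylate releases basic anions from the cartridge and protects little better than hydroxide.

**Does bicarbonate conditioning help?** It makes the eluate more basic, so she should rinse with water alone.

**Which change matters most?** She should use an N-trityl tert-butyl ester, whose bulk probably shields that proton. Boc with tert-butyl offers intermediate protection. This ranking is tentative for leucine analogs, so she should compare precursor and product enantiomeric excess by chiral HPLC.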